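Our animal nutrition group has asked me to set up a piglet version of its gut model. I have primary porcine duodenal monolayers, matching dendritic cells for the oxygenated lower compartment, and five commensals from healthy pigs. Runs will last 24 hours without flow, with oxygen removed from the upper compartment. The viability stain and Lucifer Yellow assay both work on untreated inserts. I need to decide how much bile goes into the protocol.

Most people would first find a bile dose that sterile monolayers tolerate, then add a separately tolerated inoculum. That assumes their harms add up. With a hypoxic lumen, however, bile alone and commensals alone can each destroy a monolayer that survives both together. I could screen out the very condition I need.

So my first pilot gets dendritic cells, the intended inoculum and the final oxygen arrangement. I'll try 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, both inoculated and sterile. Sterile 0 and 4 mM inserts in air will isolate oxygen's contribution.

Combined wells pass if death and permeability stay within replicate-based margins of hypoxic wells given neither component. Single-component wells are allowed to fail. I'll measure cytokines and run viability qPCR for each strain, checking that damaged wells really were inoculated.

I'll take the passing dose nearest the fasted level. That is about 4 mM in humans, and I need the piglet figure. Support for this protection is slim, so my pilot must establish whether it holds in pigs.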